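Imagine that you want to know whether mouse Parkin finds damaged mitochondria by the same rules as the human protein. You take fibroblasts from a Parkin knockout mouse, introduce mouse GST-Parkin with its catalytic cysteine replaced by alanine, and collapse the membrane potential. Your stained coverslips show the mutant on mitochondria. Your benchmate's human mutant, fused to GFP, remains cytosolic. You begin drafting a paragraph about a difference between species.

Before you finish that paragraph, notice that you changed the tag as well as the species. Parkin ordinarily builds its own landing sites by attaching ubiquitin, which PINK1 phosphorylates. A dead enzyme cannot, so its GFP or HA fusion recruits poorly. GST, however, is a dimer. One subunit that catches a rare phospho-ubiquitin probably carries the other with it and may hold on better. That is enough to make even dead human Parkin visibly translocate.

So put both species into the same cells, each as wild type and mutant, with both GST and monomeric GFP. Add the equivalent of human A320R, which should erase rescue by disrupting phospho-ubiquitin binding. Include vehicle controls, and count over 100 cells per condition in three experiments. Compare species using the monomeric fusions. The tag effect rests on overexpression in one cell line, so these controls also check it in your fibroblasts.

You can exploit this behavior, too. Pair inactive Parkin bearing the oligomeric Ash tag with an E2 bearing tetrameric Azami-Green, and their brief encounters become visible foci.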